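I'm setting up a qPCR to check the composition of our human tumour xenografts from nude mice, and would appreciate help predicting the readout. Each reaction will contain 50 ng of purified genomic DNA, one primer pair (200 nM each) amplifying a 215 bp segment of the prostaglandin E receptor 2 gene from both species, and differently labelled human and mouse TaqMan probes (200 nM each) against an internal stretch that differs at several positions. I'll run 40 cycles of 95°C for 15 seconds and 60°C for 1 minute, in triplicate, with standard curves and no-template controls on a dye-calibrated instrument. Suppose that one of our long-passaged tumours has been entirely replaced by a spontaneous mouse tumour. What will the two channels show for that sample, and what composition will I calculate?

Let's ask what this method relies on. It is calibrated with clean genomic DNA of known species, and assumes an intact target at a known copy number. A spontaneous mouse tumour still supplies mouse sequence, and 50 ng is roughly 17,000 haploid genomes. It may be aneuploid, but a twofold change at this locus shifts the mouse signal by only one cycle and cannot create a human signal.

Could the human probe read the abundant mouse product? It would have to stay bound at 60°C long enough to be cleaved. Several internal mismatches typically lower its melting temperature by roughly ten degrees or more, and the perfectly matched mouse probe competes for the same site. Appreciable cross-reaction is therefore unlikely, and our pure mouse standard tests it directly. Dye calibration should deal with spectral spillover.

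So we expect a strong mouse curve, crossing threshold at roughly cycle 23 to 27, close to the 50 ng mouse standard, and a human channel that stays below threshold through cycle 40. We will calculate 100% mouse and 0% human, best reported as human DNA below the detection limit. Histology would then confirm that the mouse tissue is a tumour.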